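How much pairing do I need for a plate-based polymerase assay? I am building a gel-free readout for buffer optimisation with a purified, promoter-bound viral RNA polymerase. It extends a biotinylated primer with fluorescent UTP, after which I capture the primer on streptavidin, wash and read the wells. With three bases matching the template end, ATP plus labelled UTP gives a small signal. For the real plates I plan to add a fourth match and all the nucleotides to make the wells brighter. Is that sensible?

Those changes could leave you with dark wells. Some of these enzymes clamp the template so that the base after the incoming nucleotide site, +1, is unavailable. A primer reaching past +1 may extend a little until you supply the NTP complementary to the +1 base, which probably displaces it. Changing the detector does nothing to prevent that.

Locate +1 in a pre-initiation structure and end your primer opposite it. Lacking a structure, make two-match and three-match versions with the same tag and body. Give each a row of wells covering your current mix, that mix plus each missing NTP in turn, and all four. Hold labelled UTP constant and subtract enzyme-free blanks. If one addition drops the signal to background, shorten the overlap. Accept only a primer that works in the complete mix.

Your wash discards unprimed RNA, but finding none in the supernatant would not rule this out, since the NTP need only bind. If everything is dark, check enzyme activity on a gel using a dinucleotide complementary to the first two template bases.

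Support for this behaviour is qualitative and comes from a single polymerase, so let the pilot plate decide your overlap.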